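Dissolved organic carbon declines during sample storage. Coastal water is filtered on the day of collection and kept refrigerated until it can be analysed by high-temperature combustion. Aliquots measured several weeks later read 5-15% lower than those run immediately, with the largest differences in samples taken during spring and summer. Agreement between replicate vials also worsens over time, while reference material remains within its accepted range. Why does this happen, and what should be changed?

The most likely cause is microbial consumption in the vials. Filtration does not sterilise the sample, as many bacteria pass GF/F filters and often around a tenth pass even 0.2 µm, and refrigeration only slows them. Spring and summer water contains more labile carbon from phytoplankton, so it loses more, while uneven regrowth makes replicates diverge. The stable reference material argues against an instrument problem.

The procedure should be changed as follows:

1. Filter as soon as possible, using gravity or gentle pressure to avoid rupturing cells. Use GF/F filters combusted at 450 °C for four to five hours, or well-rinsed 0.2 µm PES.
2. Whichever filter is used, acidify immediately to about pH 2 with high-purity hydrochloric acid. Roughly 100 µL of 4 M acid per 30 to 40 mL of seawater is typical, but check the pH on a spare aliquot.
3. Store in combusted glass vials with acid-washed PTFE-lined caps, in the dark at 4 °C and away from solvents and fixatives. Samples preserved this way generally keep for months.
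4. Fill separate vials for each analysis, and carry ultrapure water blanks through filtration, acidification and storage.

If acid cannot be used in the field, freeze promptly at −20 °C in acid-washed HDPE or polycarbonate bottles, upright and about three-quarters full. Thaw completely and mix well before analysis.

To confirm the cause, split one productive-season sample into untreated, acidified and frozen sets, and analyse triplicates on day 0 and after one and four weeks. Loss confined to the untreated vials, especially with rising cell counts, confirms consumption. Loss in the preserved vials suggests flocculation or adsorption to the walls, which is mainly a concern in humic, river-influenced water. In that case, use whichever treatment holds up better and analyse within days.

Existing results from stored samples should be flagged as probable underestimates. A single correction factor is unsuitable because the loss varies with season, and the bias will have flattened the apparent seasonal cycle.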